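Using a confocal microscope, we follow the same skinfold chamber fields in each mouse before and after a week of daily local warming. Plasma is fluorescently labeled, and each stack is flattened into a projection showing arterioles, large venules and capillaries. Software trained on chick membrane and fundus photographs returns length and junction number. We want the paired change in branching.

Junction numbers arise wherever traced lines meet. Suppose the software renders an unfamiliar wide venule as parallel tracks joined by k rungs of length w. The rungs add 2k junctions but only kw of length, which is small beside the whole network. Repeated markers add no length at all. Counts can therefore multiply while length and overlay seem sound, and pairing cannot cancel the error if warming widens vessels. So hand-mark forks on the widest vessels first, at both visits, then check for one centerline per vessel and one marker per fork. If extras are common or differ between visits, count manually.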